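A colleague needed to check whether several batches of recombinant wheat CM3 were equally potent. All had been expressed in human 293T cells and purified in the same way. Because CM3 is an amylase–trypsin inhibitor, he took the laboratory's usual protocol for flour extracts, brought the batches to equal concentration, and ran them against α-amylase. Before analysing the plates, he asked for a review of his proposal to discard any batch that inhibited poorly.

The protocol was written for flour extracts, but these batches contain one recombinant subunit. Activity need not carry over. Neither amylase nor trypsin inhibition can be expected of human-cell CM3, or of 0.19, CM1 and CM3 produced in Pichia, so his rule could discard every batch without showing that any was faulty.

He should repeat the comparison with α-glucosidase, for which there is positive, though limited, evidence with 293T-derived CM3. He can preincubate a dilution series with the yeast enzyme at pH 6.8 and 37 °C, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and follow absorbance at 405 nm. After blank subtraction, inhibition is 1 − (sample rate / matched-buffer rate). The batch needing the lowest concentration for half inhibition is the most potent.

That ranking is meaningful only if fresh CM3 inhibits in a dose-dependent way, acarbose works, and a mock purification is inactive. Should fresh material fail, a different α-glucosidase comes next. Any claim of misfolding needs separate structural evidence, such as circular dichroism.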